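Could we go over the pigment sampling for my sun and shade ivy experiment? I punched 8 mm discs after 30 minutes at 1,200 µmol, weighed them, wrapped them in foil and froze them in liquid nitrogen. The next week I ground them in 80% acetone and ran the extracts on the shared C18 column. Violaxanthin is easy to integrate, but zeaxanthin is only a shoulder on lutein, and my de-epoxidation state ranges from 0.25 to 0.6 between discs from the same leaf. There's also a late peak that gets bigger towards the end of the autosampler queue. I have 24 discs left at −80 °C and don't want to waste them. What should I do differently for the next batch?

Fix the separation on fresh ivy before touching those discs, because integrating a zeaxanthin shoulder could explain much of your scatter. Ordinary endcapped C18 columns often resolve it poorly from lutein. Borrow a C30 column and use a methanol/MTBE/water gradient at about 20 °C, or use a non-endcapped C18 with the Gilmore and Yamamoto method. Confirm separation with a zeaxanthin standard and extracts of darkened and strongly lit leaves.

The growing late peak is probably pheophytin, formed from chlorophyll in acidic extracts. Absorbance maxima near 410 and 665 nm would confirm it. Acid also rearranges violaxanthin, inflating de-epoxidation, so plot your existing values against injection order.

Grind the discs frozen, in dim light, with a few milligrams of calcium carbonate. Extract twice with 0.5 ml of cold 100% acetone, pool, spin and filter into amber vials. Keep the autosampler at 4 °C, load four to six extracts at a time, and inject only about 10 µl, since acetone distorts early peaks. Reinject the first vial last, and start on the stored discs once the two runs agree within about 5%.

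When you sample again, freeze within seconds under the light and normalise to area or chlorophyll, since weighing allows time for reconversion. Check irradiance at each punch position too, as uneven light creates real differences.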